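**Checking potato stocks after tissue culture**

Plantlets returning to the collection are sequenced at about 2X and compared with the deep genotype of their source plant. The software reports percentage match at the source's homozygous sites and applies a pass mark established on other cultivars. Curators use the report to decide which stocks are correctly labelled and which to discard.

1. Prepare one to three libraries from each source plant alongside the plantlets, at 2X. Some genotypes may match themselves poorly, even when ploidy, depth and chemistry equal those of other cultivars.
2. Inspect these scores by source before pooling, because pooling hides unusual baselines. How often potato has them is uncertain.
3. Give low-scoring sources their own pass mark, since plantlets scoring like their source's replicates show no evidence of foreign alleles.
4. Keep any wholly failing stock until its source replicates are run, or you may discard authentic material.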